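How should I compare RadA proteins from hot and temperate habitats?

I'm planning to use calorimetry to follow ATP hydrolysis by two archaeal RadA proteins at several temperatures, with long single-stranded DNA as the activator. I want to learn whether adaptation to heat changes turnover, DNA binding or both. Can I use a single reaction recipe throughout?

Check the DNA level first. With the human relative, RAD51, excess long ssDNA slows wild type and can hide a nearly twofold difference in turnover. Whether RadA does likewise needs testing.

At each temperature, try 0, 1.5, 3, 6 and 30 nucleotides per protomer with saturating ATP, going higher if rates keep rising. Keep DNA storage buffer low and matched. Assay binding directly, since shared peaks don't establish equal affinity.

Make 3 nucleotides per protomer your provisional recipe, and use your reference protein's optimum if more DNA slows it or narrows the gap.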